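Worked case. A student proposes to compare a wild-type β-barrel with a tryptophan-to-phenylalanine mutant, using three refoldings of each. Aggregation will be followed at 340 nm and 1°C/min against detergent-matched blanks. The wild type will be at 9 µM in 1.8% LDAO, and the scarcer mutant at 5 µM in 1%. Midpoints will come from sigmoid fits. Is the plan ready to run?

The design treats two mixtures as equivalent because one is a scaled copy of the other. This assumes that whatever is lost by increasing one component is exactly regained by increasing its partner. Components that act in different ways have no obligation to trade so evenly.

In this case the trade is between protein, which encourages aggregation, and LDAO, which restrains it. Over this range, raising both lifts the midpoint, although that is established for only one barrel variant. Micelles may go on separating partly unfolded proteins well after they are in large excess. The wild type is thus likely to be flattered, and a harmless substitution could be judged damaging.

The plan needs revision, because matching the ratio has not matched the conditions. The student should first scan wild type from 5 to 25 µM in 1% LDAO, and also from 0.5% to 4% LDAO with 5 µM protein for each 1%. Both series are required, as the first should slope downward and the second upward, losing linearity above about 2%. If 5 µM in 1% gives good folding and a complete transition, both proteins should be scanned there at 1°C/min.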